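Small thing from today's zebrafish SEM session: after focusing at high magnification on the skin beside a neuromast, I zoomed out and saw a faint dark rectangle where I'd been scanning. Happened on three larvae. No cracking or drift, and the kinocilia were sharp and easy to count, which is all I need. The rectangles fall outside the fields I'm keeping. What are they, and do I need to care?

Those are almost certainly beam contamination marks, often called scan squares, and you don't need to worry about them. The beam breaks down trace hydrocarbons from the specimen or chamber and leaves a very thin carbon film wherever it dwells. That film emits fewer secondary electrons than the surrounding surface, so it looks dark when you zoom out. Mild charging can leave a similar rectangle, which tends to fade, whereas carbon stays.

Neither affects your counts, since the kinocilia are sharp and the marks lie outside the fields you're keeping. Focusing on nearby skin is exactly the right habit, so keep the images and carry on with the same preparation.

If you want a clean overview for a figure, take it before zooming in. Should the marks ever intrude, spend less time focusing at high magnification, let the mounting adhesive dry fully, and handle stubs with gloves.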